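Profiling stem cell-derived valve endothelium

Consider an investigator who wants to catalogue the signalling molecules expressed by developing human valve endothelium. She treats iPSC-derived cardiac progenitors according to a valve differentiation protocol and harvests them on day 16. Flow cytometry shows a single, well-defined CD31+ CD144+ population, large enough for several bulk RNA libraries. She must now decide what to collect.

A catalogue made directly from this population could credit valve cells with abundant PDGFB that really came from vascular neighbours, while understating endocardial genes. CD31 and CD144 identify endothelium of either kind, and valve protocols produce both.

Two further markers resolve the mixture. The leptin receptor, LEPR, is enriched in chamber and valve endocardium. Claudin-5, CLDN5, is strong in vessels and essentially absent from endocardium. The investigator should therefore gate viable CD144+ singlets and collect the LEPR+ CLDN5− quadrant, saving CLDN5+ cells as a comparator. The traditional marker NPR3 is unsuitable because it labels chamber lining and misses the valves.

Live staining demands antibodies to extracellular epitopes, a vascular positive control, and fluorescence-minus-one controls for both thresholds. Where LEPR is dim, CD144+ CLDN5− cells may be taken and their LEPR enrichment verified afterwards.

The marker pattern is better established than the sort, which rests on one line and protocol. A pilot should confirm by qPCR that the collected cells have more TMEM108 and less PREX2 than the comparator. Even then, the catalogue describes fetal-like, endocardial-enriched cells.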